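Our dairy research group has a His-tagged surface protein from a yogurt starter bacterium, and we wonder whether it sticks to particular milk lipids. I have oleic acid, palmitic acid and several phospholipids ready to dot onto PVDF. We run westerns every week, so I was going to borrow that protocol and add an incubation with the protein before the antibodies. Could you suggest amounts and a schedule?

A western protocol would have you block the membrane and then add your protein, but that sequence can leave real lipid interactions faint, erratic or invisible. The blocker may physically hide the lipids before your protein arrives. Combine those two steps instead.

In the morning, dot 1 µL of each lipid at 10, 1, 0.1 and 0.01 mg/mL, and allow 45 minutes for drying. Meanwhile, make up 3% fatty-acid-free BSA in PBS with 0.1% Tween 20 (PBST) and add your protein to 3 µg/mL. This fresh mixture should be the first bath the dried membrane enters. Rock it for 90 minutes at room temperature, then wash in four ten-minute changes of PBST. After lunch, use your usual antibodies, washes and chemiluminescence.

Run a solvent dot, a nonbinding lipid, an irrelevant His-tagged protein and a known binding pair. Few proteins have been examined this way, so try both sequences on twin strips, keeping protein time and exposure identical. Verify any hit by an independent binding assay.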